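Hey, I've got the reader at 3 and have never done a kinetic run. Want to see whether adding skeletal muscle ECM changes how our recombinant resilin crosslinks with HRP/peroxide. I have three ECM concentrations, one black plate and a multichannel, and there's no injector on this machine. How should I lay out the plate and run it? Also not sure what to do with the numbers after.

Start the reaction by adding peroxide with the multichannel at the reader, and follow dityrosine fluorescence. Before 3, make fresh peroxide and bring the ECM to neutral pH, keeping it on ice.

1. Use rows A to D for resilin with zero, low, medium and high ECM. Repeat those levels without resilin in E to H, since ECM fluoresces and can crosslink too. Columns 1 to 3 get peroxide, and 4 to 6 get buffer instead.
2. Put 90 µL in each well, including HRP, and match the ECM vehicle throughout. Use your usual gel recipe, or start with final concentrations of 10 mg/mL resilin, 5 U/mL HRP and 1 mM peroxide.
3. Choose kinetic mode, top read, excitation near 320 nm and emission near 410 nm, every minute for an hour. Use 25 °C to limit the ECM gelling on its own, or 37 °C if that's your working condition.
4. Try spare wells with zero and high ECM first. Fix the gain so the brightest reaches about half of full scale, since autogain on unreacted wells will saturate later. If the rise is mostly over within three minutes, cut the HRP fivefold. If it's flat, check the reagents with free tyrosine.
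5. Take a baseline read and add buffer to the controls. Then add 10 µL of 10 mM peroxide to columns 1 to 3, mix three times without making bubbles, and start immediately. Use fresh tips and note each column's delay.

Afterwards, correct the times for those delays, subtract the matching no-peroxide wells, and plot each curve. Compare total rise (plateau minus start) and time to half that rise against ECM concentration, as mean and SD.

Check the ECM-only rows for an early dip, since HRP with peroxide can dim ECM's own fluorescence and the no-peroxide wells miss that. If yours dip, zero those curves at their lowest point and report the drop separately. Compare each blend with the sum of resilin alone and ECM alone, as they may not simply add. If adding the drop to a blend's plateau changes your conclusion, call that difference unresolved.

Trust half-time more than height, because ECM can absorb or scatter the light, though a dip can shift both. Tilt the plate at the end to see what gelled, and repeat on separate days before running statistics.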